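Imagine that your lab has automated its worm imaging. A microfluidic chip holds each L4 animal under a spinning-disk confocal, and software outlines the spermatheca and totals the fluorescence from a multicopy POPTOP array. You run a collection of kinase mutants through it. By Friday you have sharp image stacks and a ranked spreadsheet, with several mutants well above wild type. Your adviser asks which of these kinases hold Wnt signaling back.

A quick answer could put activators on your list of inhibitors. LIT-1 promotes signaling by driving POP-1 out of the nucleus, yet losing it makes this tissue two to three times brighter. Here the array can rise with nuclear POP-1, and better optics cannot change that.

The relationship is correlative, and not every lab sees it, so test it on your chip. Load temperature-sensitive lit-1 animals shifted for their last day, expecting a rise, and sys-1 RNAi animals, expecting a roughly tenfold fall. Subtract background and divide by matched controls.

Then comes the part that decides the answer. For each bright mutant, confirm that the increase needs POP-1 or SYS-1, and image GFP::POP-1 and LIT-1::GFP in the spermatheca. Count seam cells as an independent, though indirect, test of fate. If nuclear POP-1 accumulates and the count falls below the usual 16 per side, your kinase probably restrains POP-1 and may promote signaling. Without that supporting evidence, say only that the mutation raises the reporter.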